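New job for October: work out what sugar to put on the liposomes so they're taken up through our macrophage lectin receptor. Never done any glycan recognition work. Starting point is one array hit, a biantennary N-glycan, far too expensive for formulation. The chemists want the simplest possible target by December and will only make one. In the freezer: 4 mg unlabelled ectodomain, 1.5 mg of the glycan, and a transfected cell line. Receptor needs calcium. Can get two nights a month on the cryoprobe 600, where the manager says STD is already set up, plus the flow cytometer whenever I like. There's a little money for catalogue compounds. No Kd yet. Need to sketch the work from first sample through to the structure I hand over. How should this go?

I'd use STD to see which part of the glycan binds, then let competition on cells pick the smallest adequate fragment. Calcium-dependent lectins often recognise just one to three residues.

- In week one, compare the hit with related array binders and nonbinders. Order its terminal methyl glycosides, disaccharides, a linkage isomer and a fluorescent multivalent probe. Ask the chemists what they can make.
- On October's first night, try 10 to 20 µM protein with 1 mM glycan in deuterated Tris, 150 mM NaCl and 2 mM calcium chloride in D2O. A 3 mm tube takes roughly 0.4 mg glycan. Record STD at 0.5 and 2 seconds' saturation, with a ligand-only control. Assign only resolved reporter signals from published shifts.
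- On the second night, test the methyl glycoside, disaccharide and linkage isomer at matched concentrations, even if only the terminal sugar gave signals. A silent neighbour can still bind through hydroxyls or positions your reporters miss. If only the native disaccharide binds, keep both sugars and their linkage. Finish with excess deuterated EDTA to confirm calcium dependence. If STD is silent throughout, change temperature or rely on flow.
- By early November, rank fragments by inhibition of probe binding at 4 °C, starting at 0.01 to 10 mM, with calcium present and untransfected controls. Relative IC50 values will do without a Kd.
- Use November's nights to map the winner and find an exposed linker position, usually the reducing end. Check that a derivative substituted there still competes. If possible, test uptake at 37 °C with a similar catalogue glycolipid.

Hand over the simplest fragment within a few fold of the parent, specifying linkages, anomeric configuration, PEG spacer and lipid anchor. Multivalency often compensates for weak affinity, but check selectivity on macrophages, whose other lectins also bind simple sugars.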